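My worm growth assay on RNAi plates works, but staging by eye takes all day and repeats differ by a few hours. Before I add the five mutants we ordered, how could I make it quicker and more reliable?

I'd replace staging by eye with body length measured at one fixed time, and tighten the synchronization. Imaging takes minutes per plate and gives you a continuous measurement that you can analyze later.

First run one wild-type time course, imaging every four hours or so across L3 to young adult, so you can convert length into approximate hours of delay. Then choose an endpoint when controls are mid to late L4, around 44 to 48 hours after plating L1s at 20°C. Wash 30 to 50 worms per condition onto an unseeded plate, immobilize them with levamisole, photograph at fixed magnification, and measure with WormSizer or Fiji.

Shifts of a few hours most likely come from temperature, since one degree can change timing by roughly that much. Keep plates on one shelf in shallow stacks with a logger beside them. Next comes time in L1 arrest, so fix the interval from bleaching to plating at about 18 hours, using day-one mothers that have been well fed for a few generations. Keep plate age, induction time and worm number constant too. If whole repeats shift together, suspect temperature or synchronization, whereas scatter within a repeat points to lawns or plate position.

Include wild type on empty vector in every run and express results relative to it, which cancels much of the remaining variation. Use three independent days as your replicates, and give each mutant its own empty-vector control.

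Check each new mutant once against vulval stage, because a small or dumpy strain can look delayed when it isn't. For those, score the fraction that has reached adulthood at two or three fixed times. If a mutant tolerates starvation poorly, synchronize all strains with a one-hour egg lay instead.

Do that first check on both OP50 and empty-vector HT115, even for outcrossed lines, because a background mutation can be nearly silent on OP50 yet badly slow growth on HT115. A little OP50 can mask this, so use bleached eggs, or well-washed mothers for egg lays. If a strain lags only on HT115, test an independent allele before attributing the delay to your gene.

Before scaling up, run the old and new methods together on your control and one known slow clone. Stagger plating in the order you will image, so every plate gets the same growth time.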